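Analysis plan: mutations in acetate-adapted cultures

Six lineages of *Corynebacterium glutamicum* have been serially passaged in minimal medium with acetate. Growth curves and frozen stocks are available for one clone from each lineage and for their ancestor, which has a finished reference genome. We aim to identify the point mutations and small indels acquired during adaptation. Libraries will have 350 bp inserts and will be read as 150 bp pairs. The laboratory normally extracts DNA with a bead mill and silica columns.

Extraction from this species needs special care when long molecules are required. Its envelope resists detergents, and physical lysis can reduce DNA to 2–8 kb. For a long-read library needing about 20 kb, that would justify lysis with Zymolyase, a yeast glucanase preparation that also contains protease, in mixed detergents and DTT. Our inserts are 350 bp, so even 2 kb fragments must be broken further during library preparation. We will therefore use the bead mill as usual.

1. We will grow each clone and the ancestor overnight from frozen stock, keeping additional passages to a minimum, and pellet the amount of cells that the kit specifies.
2. We will disrupt the cells with 0.1 mm beads at the kit's settings for Gram-positive bacteria, treat with RNase A and purify on columns. An extraction blank will accompany the samples.
3. We will measure concentration by fluorometry and purity by absorbance. On a standard agarose gel, a smear of several kilobases will be acceptable. Extraction will be repeated only if DNA is insufficient, impure or degraded to near the insert size.
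4. We will prepare indexed libraries together and sequence them to a target depth of at least 50-fold.
5. We will trim adapters and poor-quality bases, align reads to the reference, mark duplicates and inspect coverage across the chromosome.
6. We will call substitutions and small indels with haploid settings, requiring support on both strands. Differences also found in the resequenced ancestor will be excluded.
7. We will annotate the remaining variants, flag genes altered in more than one lineage and confirm leading candidates by PCR and Sanger sequencing.

Repeats in which reads cannot be placed uniquely will be reported as unresolved. That limit comes from the read and insert lengths, and gentler extraction would not remove it.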